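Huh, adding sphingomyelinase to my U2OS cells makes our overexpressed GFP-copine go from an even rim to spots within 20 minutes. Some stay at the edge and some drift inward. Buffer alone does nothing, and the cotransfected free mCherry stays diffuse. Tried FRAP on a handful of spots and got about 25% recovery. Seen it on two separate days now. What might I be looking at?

You're most likely seeing copine on membrane invaginations and endocytic vesicles. Sphingomyelinase converts surface sphingomyelin to ceramide, which drives inward budding within minutes. The edge spots could be buds or ceramide-rich patches, and the drifting ones internalized vesicles.

Copines bind phospholipids in response to calcium, so calcium entry or membrane damage could also contribute. Aggregates or condensates are less likely. Your 25% recovery doesn't distinguish these, since tightly bound protein on an isolated vesicle also recovers poorly.

I'd first add the enzyme with a far-red fluorescent dextran, or with FM4-64 and no mCherry, then wash at 20 minutes and image. Inward spots carrying dye are endocytic. Small vesicles can be faint with dextran, so try the membrane dye before trusting a negative. Include a general membrane marker such as mCherry-CAAX in another dish, because free mCherry only reports on cytosol. If that marker brightens equally in the spots, copine is probably just riding along. If copine is enriched over it, that suggests selective recruitment.

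Next, run heat-inactivated enzyme, and try brief treatment in calcium-free medium with EGTA, keeping magnesium because the bacterial enzyme needs it. A membrane-impermeant DNA dye will reveal leaky cells.

Your existing movies may already show whether the dimmest cells form spots. If only bright ones do, check endogenous copine before building on this.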